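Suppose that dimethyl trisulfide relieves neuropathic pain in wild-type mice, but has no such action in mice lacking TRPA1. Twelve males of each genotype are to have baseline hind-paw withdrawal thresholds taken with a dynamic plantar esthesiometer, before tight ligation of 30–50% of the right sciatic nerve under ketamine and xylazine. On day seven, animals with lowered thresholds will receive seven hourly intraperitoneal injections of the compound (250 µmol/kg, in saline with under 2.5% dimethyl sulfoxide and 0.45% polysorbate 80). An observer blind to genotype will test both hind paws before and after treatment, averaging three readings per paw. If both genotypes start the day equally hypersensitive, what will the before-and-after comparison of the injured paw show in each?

With no vehicle-only group, the first thing to consider is whether the injections could move thresholds by themselves. Assuming 10 mL/kg, each delivers at most roughly 0.3 g/kg of dimethyl sulfoxide and 45 mg/kg of polysorbate 80. Seven doses add up, so a small effect from solvent, abdominal irritation or handling is possible. To change your answer, though, it would have to reverse much of an established nerve-injury hypersensitivity, or worsen it enough to cancel the drug's action. That is unlikely at these dilutions. Both genotypes also receive the same vehicle and handling, so a general effect should appear in the knockouts too.

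The other consideration is that your readout requires movement, and roughly 32 mg/kg every hour could make the mice sluggish. If that effect also depended on TRPA1, the knockouts would not expose it. However, sedation deep enough to mimic substantial relief should also raise the threshold of the uninjured paw, which you are already measuring. Recovery confined to the injured side would argue strongly against it.

Given your premise and equal starting hypersensitivity, expect the injured-paw threshold in wild-type mice to rise clearly after treatment, towards its preoperative value, although recovery need not be complete. In the knockouts it should remain low and close to its pretreatment value. The uninjured paws should change little in either group. Compare the size of the change between genotypes directly, since that difference is your evidence that the relief requires TRPA1.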